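Why would blocking cellular recycling affect cells that cannot recycle? Biologists measure autophagy by counting fluorescent spots that accumulate under an inhibitor. Long exposures alter counts even in autophagy-deficient mutants, possibly by disturbing other processes. Any inhibitor can have such side effects credited to its target.

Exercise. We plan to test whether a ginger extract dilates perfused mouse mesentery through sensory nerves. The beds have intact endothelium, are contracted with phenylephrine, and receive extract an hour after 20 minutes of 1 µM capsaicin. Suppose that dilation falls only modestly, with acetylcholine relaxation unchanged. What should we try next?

Solution. This is another subtraction, which counts everything the treatment disables. Capsaicin corresponds to the inhibitor, and endothelial nitric oxide (NO) to the bystander process, so even this modest neural share may be inflated.

In rat mesentery, calcitonin gene-related peptide (CGRP) released by capsaicin nearly abolishes stimulated NO production within an hour, while prostanoids keep acetylcholine relaxation normal. Suspect this in mice. Autophagy workers can seek a safe exposure time, but none is assured here.

Before increasing capsaicin, test NO separately. Give companion beds 10 µM indomethacin to block prostanoids, contract with 70 mM KCl to disable hyperpolarization, and apply 100 nM acetylcholine at the hour. Weaker relaxation than in vehicle controls, with a preserved NO donor response, would reveal endothelial impairment.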